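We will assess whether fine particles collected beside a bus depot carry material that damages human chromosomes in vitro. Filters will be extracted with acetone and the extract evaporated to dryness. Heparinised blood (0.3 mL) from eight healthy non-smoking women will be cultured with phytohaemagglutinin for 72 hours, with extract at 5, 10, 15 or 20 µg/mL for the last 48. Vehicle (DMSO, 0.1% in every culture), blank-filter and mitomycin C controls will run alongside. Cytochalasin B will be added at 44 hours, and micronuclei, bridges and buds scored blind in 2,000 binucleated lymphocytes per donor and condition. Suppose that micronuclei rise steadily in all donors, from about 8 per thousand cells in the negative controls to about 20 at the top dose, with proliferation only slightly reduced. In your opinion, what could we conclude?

Micronuclei rise with dose to about 2.5 times background in all eight donors, with blind scoring and too little toxicity to explain the increase. Could the DMSO be responsible? At 0.1% it is well below the roughly 1% routinely tolerated in this assay, and 8 per thousand is an ordinary background. It is also identical in every culture, so it cannot produce a trend that follows extract dose. The blank filter likewise accounts for anything contributed by the filter or extraction.

Provided mitomycin C responds as expected, you could conclude that the particles carry acetone-extractable material that causes dose-dependent chromosome damage, through breakage or loss, in cultured human lymphocytes.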